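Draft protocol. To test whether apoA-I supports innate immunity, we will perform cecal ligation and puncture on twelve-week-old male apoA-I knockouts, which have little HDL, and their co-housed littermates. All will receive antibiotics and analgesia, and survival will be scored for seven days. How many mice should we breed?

Comments. The number depends on the arms, and removing a circulating carrier calls for more than two. Organs that rely on its deliveries can cope at rest yet fail under demand.

HDL supplies mouse adrenals with cholesterol. Liver-directed SR-BI overexpression can almost empty them and blunt septic corticosterone, despite negligible adrenal transgene expression, probably by diverting that supply. Suspect a shortage in your knockouts too, since it would exaggerate apoA-I's apparent immune role.

1. Allow five mice per genotype per time point for adrenal Oil Red O staining, at baseline and 24 hours.
2. Allow eight per genotype for corticosterone during sepsis.
3. Give both genotypes vehicle and steroid arms (methylprednisolone plus fludrocortisone). About 17 per arm, or 68 mice, can detect a large rescue. Testing an interaction takes more.
4. Judge rescue against each genotype's own vehicle arm, because steroids can close the gap by harming controls.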